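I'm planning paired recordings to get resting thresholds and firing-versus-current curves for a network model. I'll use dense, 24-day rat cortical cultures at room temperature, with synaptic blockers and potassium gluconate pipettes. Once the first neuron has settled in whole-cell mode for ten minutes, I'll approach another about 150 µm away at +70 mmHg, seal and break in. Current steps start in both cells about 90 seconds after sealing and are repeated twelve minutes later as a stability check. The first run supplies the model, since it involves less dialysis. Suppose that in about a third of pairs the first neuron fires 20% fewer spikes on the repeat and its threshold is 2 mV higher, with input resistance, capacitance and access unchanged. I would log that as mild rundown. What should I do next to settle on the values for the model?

Calling the change rundown assumes that the first run caught the neuron undisturbed. Unchanged access and capacitance argue against a deteriorating recording, stable input resistance argues against a growing leak, and the blockers make shifting network input unlikely. Dialysis can alter voltage-gated channels without moving any of those measures, so it remains possible. But what happened to that neuron just before its first run?

You brought a pipette full of concentrated potassium towards it at +70 mmHg. Until you release the pressure, that solution streams out over the culture, and potassium can spread 150 µm in seconds. Even diluted twentyfold, it would more than double the usual bath concentration. That can depolarize nearby cells and their processes and make them fire, regardless of synaptic blockers. The potassium should clear quickly after sealing, but depolarization and calcium entry can change excitability for minutes. Differences in pipette direction and approach time could explain why only a third of pairs are affected.

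On that reading, the run at 90 seconds catches a temporarily more excitable cell, and the repeat shows its recovery. Your model would inherit thresholds 2 mV too low and spike counts 25% too high from the affected neurons. The second neuron, which sat directly in the stream, could be disturbed as well, and it has no earlier recording to reveal that.

I can't choose confidently between recovery and rundown from two time points, both taken after the approach. A measurement before it would separate them. Recovery predicts that firing rises after the approach and then returns to its earlier level. Rundown predicts no such rise, with the late run falling below the starting level.

So hold off on assigning the first run to the model. In the next dozen or so pairs, run the steps in the settled first neuron before the second pipette comes near, then keep your two existing runs. Use those pre-approach values for the model, and include the late runs from second neurons only if the first neurons' late runs match their own baselines.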